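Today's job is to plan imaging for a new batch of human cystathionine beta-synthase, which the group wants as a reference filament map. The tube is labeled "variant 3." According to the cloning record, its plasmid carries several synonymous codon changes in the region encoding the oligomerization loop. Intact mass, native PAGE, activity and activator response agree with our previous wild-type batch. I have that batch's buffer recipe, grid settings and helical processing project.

The mention of that loop made me pause. Replacing an amino acid at a filament contact can leave gels and activation looking normal while grids fill with dimers. Such a replacement, especially with earlier thermal unfolding, would send me to single-particle picking first.

These codon changes are synonymous, though, so every interface residue is still wild type, consistent with the intact mass. I have no altered contact to plan around. I'll reuse the freezing conditions, do the normal grid screen, trace the filaments and refine from our existing helical parameters.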